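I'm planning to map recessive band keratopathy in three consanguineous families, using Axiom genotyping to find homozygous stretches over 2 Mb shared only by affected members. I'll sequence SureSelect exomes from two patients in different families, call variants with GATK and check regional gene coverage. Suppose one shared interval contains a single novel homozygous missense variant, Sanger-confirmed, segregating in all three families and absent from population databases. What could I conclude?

Let's draw the three pedigrees with the shared interval underneath. The same novel variant in all three most likely means one ancestral chromosome, which we can check on the Axiom haplotypes. Segregation then gives us strong evidence for the locus, but anything else on that shared segment will segregate equally well.

Could the real culprit be a deep intronic change that the exome never saw? It could, since good exon coverage says nothing about introns. But we would then need two things together: a disease allele of a less common, hidden kind, and an innocent novel missense variant that happens to accompany it. As a rough estimate, a haplotype of a few megabases has a chance of several percent, perhaps ten, of carrying such a bystander. Coding and canonical splice changes, meanwhile, account for most solved recessive disease. With the regional genes well covered and no competing variant, the missense is clearly the better explanation. A very long interval or poorly covered exons would weaken that argument.

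Next we ask whether the databases are a fair comparison. If these families come from an underrepresented population, a harmless local allele could look novel. That reduces the weight we give to its absence, but it doesn't explain why affected members of three families are homozygous at this locus while their unaffected relatives are not. Ancestry-matched controls would tell us whether it is locally common.

So we can conclude that we have mapped the likely disease locus and found its probable causal variant, most likely a founder mutation. We should report it as a strong candidate, counting the families as evidence for one allele. An independent damaging allele in the same gene, or a relevant functional defect, would establish the gene more firmly. Genome sequencing becomes worthwhile mainly if the substitution proves functionally harmless.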